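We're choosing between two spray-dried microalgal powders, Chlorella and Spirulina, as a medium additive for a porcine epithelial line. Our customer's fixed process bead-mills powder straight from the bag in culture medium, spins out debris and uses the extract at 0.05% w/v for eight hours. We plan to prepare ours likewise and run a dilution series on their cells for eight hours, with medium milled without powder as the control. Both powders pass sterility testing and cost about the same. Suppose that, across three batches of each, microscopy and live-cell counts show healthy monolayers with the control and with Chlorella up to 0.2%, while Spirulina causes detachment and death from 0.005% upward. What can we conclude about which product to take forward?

The customer uses 0.05%, so place your results against that figure. Chlorella leaves healthy monolayers at four times the working concentration, while Spirulina kills at one tenth of it. The pattern holds across three batches of each, which makes a single bad bag an unlikely explanation.

Could the preparation be misleading you? Milling warms the medium and sheds bead material, but medium milled alone is harmless. Powder might increase that abrasion, so the control is imperfect, yet the same thing would happen in the customer's mill. Spinning removes some material along with the debris, but again you are matching their process.

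The powder also brings more than algal cells. Spirulina is grown in alkaline, salty liquor, and residues can dry onto it. However, 0.005% is only 50 milligrams per litre, far too little to shift the osmolarity or pH of buffered medium appreciably. Sterility does not exclude endotoxin, other toxins or processing additives, and any of those might contribute. A washed Spirulina might even behave differently. But the customer uses powder straight from the bag, so whatever comes with it is part of the product you are judging.

What about the measurement? Algal pigments can distort colour and fluorescence assays, but you have looked at the monolayers and counted live cells. Pigment cannot make an attached sheet of cells appear to have lifted off. Even if detachment comes first and death follows, the additive is unusable for this purpose.

The cells, preparation and eight-hour exposure all match the intended use, so identifying the harmful ingredient would not alter the choice, and price offers no reason to try rescuing it.

Take Chlorella forward. On these results I am confident that it is the better tolerated product in this process, with at least a fourfold tested margin. That conclusion concerns these two powders as supplied, and does not show that Spirulina in general is toxic.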